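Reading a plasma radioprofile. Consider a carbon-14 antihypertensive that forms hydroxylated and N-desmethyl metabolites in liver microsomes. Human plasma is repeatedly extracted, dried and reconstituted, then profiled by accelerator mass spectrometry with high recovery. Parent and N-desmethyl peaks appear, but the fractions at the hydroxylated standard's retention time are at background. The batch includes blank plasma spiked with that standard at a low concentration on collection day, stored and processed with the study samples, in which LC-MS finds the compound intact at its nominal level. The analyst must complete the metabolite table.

A missing peak can mislead when a metabolite decomposes during preparation. An N-hydroxymethyl compound, for example, may turn into the N-desmethyl metabolite and take its label along, leaving recovery high and the profile plausible. When survival is unknown, the analyst should examine freshly thawed, minimally processed plasma by LC-MS before interpreting the gap.

Here survival has been demonstrated. The spiked control experienced the same matrix, storage and workup as the study samples, and the hydroxylated compound came through unchanged. Because LC-MS measured the molecule itself, this control establishes what recovery of radioactivity alone could not. Had the metabolite been present at a detectable level, it would have reached the column and produced a peak.

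The ordinary reading therefore stands, and no additional preparation is needed for this entry. Record the hydroxylated metabolite as below the detection limit, stating that limit and the sampling times covered. Integrate the parent and N-desmethyl peaks as usual, express each as a fraction of the profiled radioactivity, and enter the values in the table.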